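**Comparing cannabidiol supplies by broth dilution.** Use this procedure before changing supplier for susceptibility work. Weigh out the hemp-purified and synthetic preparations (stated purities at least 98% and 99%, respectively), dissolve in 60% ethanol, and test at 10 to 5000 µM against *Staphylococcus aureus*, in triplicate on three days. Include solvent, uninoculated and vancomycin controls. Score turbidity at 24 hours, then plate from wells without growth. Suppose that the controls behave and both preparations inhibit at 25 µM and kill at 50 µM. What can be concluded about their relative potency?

I'll follow the cannabidiol from bottle to endpoint. At weighing, the stated purities imply doses differing by about 2% at most, far below a dilution step. Could a hemp cannabinoid or synthetic by-product contribute activity? At 2%, it would need roughly fifty times cannabidiol's potency to double the effect, whereas related cannabinoids have broadly similar antistaphylococcal potency. I can set that aside.

In the stock, I want complete dissolution so that nothing stays behind as crystals. In broth, some compound will stick to plastic, bind medium components or oxidize during incubation, and the highest doses will precipitate. These losses make the concentrations nominal, but the same dissolved molecule suffers them equally from either source. Heavy precipitation and any high ethanol load mainly affect wells far above the endpoints, and the controls behaved. On plating, any carried-over compound is diluted into the agar, again equally for both.

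I conclude that the preparations have indistinguishable potency against this strain, each with a minimum inhibitory concentration of 25 µM and a minimum bactericidal concentration of 50 µM. Differences smaller than a dilution step, roughly twofold here, remain unresolved, but the result supports changing supplier for this work.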